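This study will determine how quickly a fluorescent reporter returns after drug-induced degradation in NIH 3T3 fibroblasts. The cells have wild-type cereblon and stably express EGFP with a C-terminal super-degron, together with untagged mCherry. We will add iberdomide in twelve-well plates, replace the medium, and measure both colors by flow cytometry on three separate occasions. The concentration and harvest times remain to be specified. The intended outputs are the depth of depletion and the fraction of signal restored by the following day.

The primary condition will be 10 nM for 6 h. Although mouse cereblon's weak substrate recruitment invites a larger dose, 10 nM already removes nearly nine tenths of this reporter. At 100 nM or above, little speed is gained, and the signal recovered by 3 h after washout declines again by 6 h. Washing again at 2 h does not appear to help.

Additional arms at 1, 3 and 30 nM will all proceed through washout, since the threshold for relapse is unknown. Controls will comprise vehicle wells rinsed identically and wells kept in drug. Harvests will precede treatment and follow washout at 0, 1, 2, 3, 6 and 24 h, with the earliest points supplying the rate.

The outcome is (EGFP − background)/mCherry, calculated from geometric means within the mCherry-positive gate and divided by the vehicle ratio. We will select the smallest sufficient dose that maintains its 3 h recovery at both later harvests. At 10 nM, we anticipate about 70% of baseline, persisting overnight. Any relapsing arm will be reported without a steadily rising fit.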